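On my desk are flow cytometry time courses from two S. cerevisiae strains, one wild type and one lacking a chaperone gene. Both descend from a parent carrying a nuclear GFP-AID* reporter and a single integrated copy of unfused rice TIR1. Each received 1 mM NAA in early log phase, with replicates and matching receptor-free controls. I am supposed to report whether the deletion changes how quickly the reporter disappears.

Normally I would compare decay curves and attribute any difference to the deletion, which goes wrong if the strains carry different receptors. In budding yeast, a Skp1-TIR1 fusion can clear reporters much more slowly than plain TIR1 while preserving more starting signal, so it could mimic a degradation defect. Here both strains inherited the same unfused receptor, so that explanation is excluded. I will subtract background, calculate F(t)/F(0), account for any dip in the controls, and compare the times to half signal across replicates as usual.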